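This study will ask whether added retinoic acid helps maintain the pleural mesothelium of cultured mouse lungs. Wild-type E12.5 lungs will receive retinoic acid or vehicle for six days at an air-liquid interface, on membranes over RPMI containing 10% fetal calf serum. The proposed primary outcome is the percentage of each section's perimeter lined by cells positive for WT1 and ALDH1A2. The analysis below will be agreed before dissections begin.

The primary outcome is conditional on our being able to recognize mesothelium in vehicle explants. By six days in this system, WT1 and ALDH1A2 fail to show their in vivo patterns even in controls. This is known only from inspecting images and is unexplained, so altered staining cannot simply be read as loss or rescue of the layer.

Several independent vehicle explants will first be processed identically to uncultured E14.5 and E18.5 lungs. All will be stained in one run and scored blind, with EMCN, which remains near normal in culture, included for comparison. If the E14.5 pleura is unlabeled, we will troubleshoot staining. If E18.5 lungs share the explants' changes, we will suspect age. Each marker must label its expected structure in both vehicle explants and uncultured lungs.

Should both mesothelial markers fail, we will pilot a shorter culture or an independent lineage label, with no assurance that either will work. If the layer still cannot be identified reliably in matched controls, we will drop the explant outcome and study mesothelium in uncultured E14.5 lungs.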